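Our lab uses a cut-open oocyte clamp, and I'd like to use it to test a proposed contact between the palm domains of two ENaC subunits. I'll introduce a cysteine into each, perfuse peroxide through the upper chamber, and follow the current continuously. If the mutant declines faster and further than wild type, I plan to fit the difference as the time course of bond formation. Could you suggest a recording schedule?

Schedule each single mutant alongside those two constructs. With ENaC in oocytes, one added cysteine can be enough for substantial extra peroxide inhibition that DTT cannot reverse. A cut-open clamp records that loss too, so your fitted curve could describe something other than bond formation.

For all four constructs, let the current settle at −100 mV. Perfuse 0.045% peroxide for 3 minutes, saline for 1 minute and fresh 10 mM DTT for 2 minutes, ending with 10 µM amiloride. Normalize amiloride-sensitive current to its pretreatment value. Peroxide remains suitable if neither single is inhibited more than wild type.

If either has additional loss that outlasts DTT, move the full set to fresh oocytes and copper sulfate. Begin at 1 µM for 40 seconds, wash, and reduce with 10 mM DTT for 1 minute. Copper may form a metal bridge or link only part of the population, so label any resulting time course as copper-induced linking.

Record the singles first to choose your reagent, then fit only a decline that needs both cysteines, persists in saline and recovers in DTT.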